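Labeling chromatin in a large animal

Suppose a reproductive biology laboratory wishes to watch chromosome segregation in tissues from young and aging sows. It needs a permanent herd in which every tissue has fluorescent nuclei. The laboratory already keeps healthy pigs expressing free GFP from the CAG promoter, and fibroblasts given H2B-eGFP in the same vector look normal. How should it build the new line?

Tolerance of free GFP does not predict tolerance of a histone fusion. Pigs expressing H2B-eggFP from CAG may begin life normally, only to develop hind limb lameness, tremor and ataxia, with degenerating axons, at three to five months. The probable cause is overproduction of the fusion, although proof is lacking. Moving the cassette to ROSA26 is an untested remedy, and a safe locus cannot make a harmful protein harmless.

The better design borrows an endogenous promoter. Cut the 3′ untranslated region of ACTB with Cas9 and supply a promoterless donor containing an internal ribosome entry site followed by porcine H2B-eGFP, flanked by arms of about 1 kb. Preserve actin's coding sequence, stop codon and polyadenylation signal. One transcript then yields two separate proteins.

Sort fluorescent fetal fibroblasts after about four days, grow single-cell colonies, and use verified heterozygotes for nuclear transfer. Their nuclei are about half as bright, yet chromosomes remain readily visible, and the animals can mature and breed in good health. Follow gait well beyond five months, and mate carriers to wild types, since homozygotes remain unassessed.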